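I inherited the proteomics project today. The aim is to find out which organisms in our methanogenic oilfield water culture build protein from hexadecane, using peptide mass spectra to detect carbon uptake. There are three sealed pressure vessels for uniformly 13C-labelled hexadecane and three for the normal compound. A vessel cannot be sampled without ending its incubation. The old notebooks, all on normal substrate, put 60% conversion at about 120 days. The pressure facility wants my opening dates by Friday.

My first instinct is to open everything on day 120, but those notebooks cannot tell me how the culture grows on nearly pure 13C. Methanogenic hexadecane degradation can run many weeks later on the labelled form, even though the ordinary kinetic isotope effect is tiny. That happens in the vessel, so reading peptides instead of DNA won't protect me. I could end up comparing barely started cultures with well-grown controls.

Since I can't watch progress, I'll trade same-day replicates for coverage. With T at 120 days, the controls come out at 0.9T, T and 1.15T, which means days 108, 120 and 138. The labelled vessels need a later, wider window of 1.05T, 1.4T and 1.7T, which means days 126, 168 and 204. Day 126 is my insurance in case they keep pace. I'll ask for the space through day 240.

At each opening I'll quantify leftover hexadecane, then compare spectra between vessels that consumed similar fractions. The multipliers are planning guesses about a poorly understood delay, so these measurements should replace them next time.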